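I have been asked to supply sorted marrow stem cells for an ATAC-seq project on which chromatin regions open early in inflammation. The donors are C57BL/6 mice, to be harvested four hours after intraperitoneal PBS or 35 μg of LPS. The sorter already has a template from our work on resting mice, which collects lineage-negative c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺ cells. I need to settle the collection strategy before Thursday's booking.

The last gate in that template depends on CD201, which drops steeply within four hours of LPS. The parent population should stay about the same size, so I would get a poor yield that looked like stem cell loss. Worse, responding cells would go to waste, and the libraries would compare a selected remnant with a much broader control population. Using CD201 in place of Sca-1 would do the same damage.

I will collect live singlets that are Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺, with the same boundaries for every donor. The CD201 antibody can stay in the cocktail so that I can record its intensity and percent positive against a fluorescence-minus-one tube, but it will not decide what gets collected.

Does that let in junk? I shouldn't assume so. In resting mice, the negative subset engrafts less well but can still make several lineages and regenerate both subsets.

Support for the parent gate's stability is narrow, so I will compare its counts and its Sca-1 and c-Kit profiles between groups before we make libraries.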